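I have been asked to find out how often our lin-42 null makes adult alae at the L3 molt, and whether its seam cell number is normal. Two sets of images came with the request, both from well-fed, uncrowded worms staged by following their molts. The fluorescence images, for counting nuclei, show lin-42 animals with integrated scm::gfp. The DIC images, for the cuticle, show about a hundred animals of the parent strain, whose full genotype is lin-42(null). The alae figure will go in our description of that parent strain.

Score the DIC images as usual and report the fraction with alae as the parent strain's penetrance. I will sort the animals into absent, partial and complete, then give both the any-alae and complete-alae fractions. A hundred animals will place a fraction near one half within about ten percentage points.

Seeing scm::gfp in the folder did make me pause. That multicopy reporter can nearly abolish precocious alae in a lin-42 null, so trouble arises when someone scores alae in marked animals and quotes the result for the mutation alone, or expects a marked strain to match an unmarked one. In either case I would need to score both strains together first.

Here, though, the cuticle images come from worms with no transgene, and the number will describe those same worms. There is no reporter in them to suppress anything. The marked strain supplies only nuclear counts, and its effect on alae is no reason to distrust those.

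I need no extra cross or control. I will label each measurement with its genotype and start scoring.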